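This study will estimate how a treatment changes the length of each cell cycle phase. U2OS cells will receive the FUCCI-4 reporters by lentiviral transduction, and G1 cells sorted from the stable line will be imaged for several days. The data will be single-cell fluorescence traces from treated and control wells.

Phase calls will rest on Cdt1, SLBP and Geminin, which together identify G1, S, G2 and M. H1-Maroon1 will be deleted before packaging, since its stable expression may slow U2OS proliferation and bias the durations being estimated.

The starting population will omit cells brightest for both Cdt1 and SLBP. Although they resemble G1 cells with good expression, they bear quiescence or senescence markers and cycle markedly later, which would inflate time to S phase. In both arms, durations will be calculated from cells sorted as Geminin-low, Cdt1-low and SLBP-moderate.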